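A measurement along one axis cannot separate things that land at the same point on it, and the expected substance usually collects the credit for them all.

In mass spectra of the organic matter dissolved in natural waters, ions differing very slightly in mass can form one smooth peak. Giving it a single formula understates diversity. Breaking the ions apart can point to overlooked elements, such as phosphorus or fluorine.

In magnetic resonance spectra of the mouse lower spinal cord, glycine overlaps myo-inositol and probably supplies most of the peak bearing the latter's name. Before believing that myo-inositol has increased, one checks whether its other resonances have risen too.

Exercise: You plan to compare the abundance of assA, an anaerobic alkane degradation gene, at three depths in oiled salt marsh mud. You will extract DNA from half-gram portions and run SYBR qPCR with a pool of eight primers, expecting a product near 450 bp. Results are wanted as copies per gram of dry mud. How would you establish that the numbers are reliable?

Solution: A gel would offer just one axis, length. Unrelated genes amplified by the primer pool could share the band as the extra ions and glycine share their peaks, and SYBR would count them. In groundwater, such assays can give the correct band and a matching Sanger read although most distinct sequences cannot be identified as target. Suspect the same in mud, where it could inflate counts or create a false depth trend.

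The second property to examine is the sequence of individual molecules. Collect unoiled mud at matching depths, and deep-sequence high, low and unoiled products. Cluster reads at about 97% identity, search a general database and check candidates in a tree with verified references and a related outgroup. Multiply counts by the target read fraction to test whether differences from unoiled mud persist. Until then, label the values as apparent copies, potentially inflated.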